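The standard buffer for T7 RNA polymerase is mildly alkaline. Some related RNA-making enzymes work best in mild acid, so a screen in that buffer makes them look feeble, and useful ones get discarded. Any comparison run under one contestant's home conditions can confuse distance from those conditions with poor quality.

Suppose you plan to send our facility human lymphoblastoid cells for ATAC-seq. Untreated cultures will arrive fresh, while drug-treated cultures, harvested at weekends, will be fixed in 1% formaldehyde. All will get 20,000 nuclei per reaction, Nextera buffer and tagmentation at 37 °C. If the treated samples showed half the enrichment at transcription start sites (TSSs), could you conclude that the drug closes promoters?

Your groups are prepared differently, but share a temperature developed for just one of them. The other is liable to score low whatever its biology. Your fresh nuclei correspond to T7, and your fixed nuclei to the newcomer in the wrong buffer. Fixed nuclei at 37 °C can give less than half the native enrichment with no drug at all, so the conclusion would be unsupported.

Tagmenting at 55 °C raises TSS enrichment about 1.5-fold in fixed nuclei, although it lowers it in native ones. Unlike an enzyme screen, however, your experiment can't be rescued by giving each group its preferred setting, because fixed nuclei still score lower. Please fix both groups alike and tagment both at 55 °C for 30 minutes. Expect slightly less enhancer coverage, and order extra sequencing to cover the rise in mitochondrial reads.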